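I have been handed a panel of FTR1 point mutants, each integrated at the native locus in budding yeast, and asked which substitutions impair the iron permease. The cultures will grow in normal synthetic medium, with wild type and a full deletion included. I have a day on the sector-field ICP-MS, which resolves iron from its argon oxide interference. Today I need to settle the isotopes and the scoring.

Better resolution won't help if the cells hold iron steady. Even my deletion might have normal Fe, Cu, Co, Mn and Zn, with only molybdenum raised. I'll add Mo and check that control first, since the pattern has just one screen behind it. Other labs see Fe or Cu drop, so after biomass and plate correction I'll flag robust Z above 3.5 for Mo or below −3.5 for either metal. I'll read high Mo provisionally as iron shortage, test iron and copper rescue, and use glycerol plates with those supplements to check the main alternative, damaged mitochondria.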